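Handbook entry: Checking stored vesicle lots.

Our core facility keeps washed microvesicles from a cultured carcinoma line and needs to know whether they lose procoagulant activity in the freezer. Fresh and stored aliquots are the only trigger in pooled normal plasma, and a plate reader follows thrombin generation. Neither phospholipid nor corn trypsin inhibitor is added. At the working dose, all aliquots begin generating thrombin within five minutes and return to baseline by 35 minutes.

Most people would run the aliquots side by side in untreated plasma and compare peak thrombin and lag time. That is the right approach here.

Extra treatment is needed when vesicles are a weak trigger, as those from healthy blood often are. Tissue factor pathway inhibitor (TFPI) then damps the reaction, leaving late, poorly repeatable curves that do not finish. Such work calls for anti-TFPI antibodies and plasma collected in low-contact-activation tubes. These aliquots all start promptly and finish by 35 minutes, so there is nothing for antibodies to rescue.

1. Thaw one batch of pooled plasma at 37°C for the whole comparison, because differences between pools could be mistaken for storage effects.
2. Dilute fresh and stored aliquots identically to the working dose, so that lost activity is not hidden by readjustment.
3. Combine 70 µL plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin in duplicate wells. Continue to omit phospholipid, which could mask changes in the vesicles' own surface.
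4. Include buffer blanks to reveal background activation. Prepare calibrator wells with the same plasma to convert fluorescence into thrombin concentration.
5. Warm for 10 minutes, since reaction rates depend on temperature. Add calcium and fluorogenic substrate, and record for 60 minutes, which comfortably covers these curves.
6. Inspect blanks, duplicate agreement and tails as usual. A finished tail lets the software correct for thrombin bound to alpha-2-macroglobulin and calculate endogenous thrombin potential.
7. Report each stored aliquot's peak as a percentage of the fresh value, alongside lag time and endogenous thrombin potential. A lower peak with a longer lag, beyond ordinary replicate variation, indicates lost activity.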